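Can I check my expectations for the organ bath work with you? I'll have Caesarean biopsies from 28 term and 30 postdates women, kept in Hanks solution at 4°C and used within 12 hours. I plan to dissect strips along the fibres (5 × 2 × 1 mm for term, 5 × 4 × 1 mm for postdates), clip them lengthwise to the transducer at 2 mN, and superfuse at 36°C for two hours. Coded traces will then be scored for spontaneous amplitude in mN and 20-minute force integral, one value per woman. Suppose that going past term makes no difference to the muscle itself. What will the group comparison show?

If the muscle is the same, you would expect the groups to overlap, and coded traces with one value per woman make for a fair analysis. But I'm looking at your strip sizes. Force depends on how many fibres pull side by side, so it scales with cross-sectional area. Your term strips are 2 mm² in section and your postdates strips are 4 mm², and both of your outcomes use raw force.

Could anything cancel that? Both are 1 mm thick, so oxygen supply should be fairly similar. The same 2 mN preload stretches the wider strips less, which may trim their advantage, but I wouldn't expect it to erase a doubling of muscle.

So the postdates group will probably show up to roughly twice the amplitude and force integral, purely because of the dissection. Cut both groups to the same dimensions, then record each strip's length and weight so you can express force per cross-sectional area. As planned, you would find a difference even though the muscle is identical.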